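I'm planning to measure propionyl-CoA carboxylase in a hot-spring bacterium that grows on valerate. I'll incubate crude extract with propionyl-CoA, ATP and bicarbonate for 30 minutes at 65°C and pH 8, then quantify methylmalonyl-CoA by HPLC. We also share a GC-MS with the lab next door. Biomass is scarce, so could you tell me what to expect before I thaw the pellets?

A quick negative from that endpoint could mislabel an active extract. In one other thermophile, hot extracts can show little thioester yet make labeled free methylmalonate from [¹³C]bicarbonate. The evidence is slight, and either hydrolysis or weak activity could explain it, so regard it as a risk for your isolate. Heat and alkalinity do usually speed thioester hydrolysis, and your readout misses the acid.

Shorten the incubation and spend a little extract on recovery. Leave out propionyl-CoA, add about 0.1 mM methylmalonyl-CoA, and hold tubes with and without extract at 65°C. Quench cold at 0, 1, 5 and 10 minutes, and quantify methylmalonyl-CoA, succinyl-CoA and free CoA. Matching losses indicate chemical breakdown, while extra loss with extract calls for identifying the products.

Stay with HPLC if the spike lasts and your reaction is linear with time and protein. Track succinyl-CoA or succinate if most of the spike ends up there. If it hydrolyzes or sensitivity falls short, try GC-MS for labeled methylmalonate, though its advantage is unproven, and require a signal that grows with time and depends on ATP and propionyl-CoA.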